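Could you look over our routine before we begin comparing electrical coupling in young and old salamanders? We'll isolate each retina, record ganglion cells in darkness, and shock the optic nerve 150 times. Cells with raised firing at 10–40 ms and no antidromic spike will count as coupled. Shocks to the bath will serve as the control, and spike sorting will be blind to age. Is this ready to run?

Consider what your control leaves out. Moving a stimulus off its target removes the pathway you care about, but also every other consequence of hitting that target. If one of those consequences is to make the responders easier to trigger, it vanishes in the control just as true transmission would.

A silent bath trial thus shows only that the nerve must be stimulated. Lack of an antidromic spike adds only that you saw no spike return along that cell's axon. Neither places the extra firing in the network, so your coupled counts are liable to run high, and an age difference in excitability could be published as a difference in wiring.

The plan needs another stage. In salamander, that early firing continues when gap junctions are blocked, even as the suppression that follows it is generally lost. It may arise partly because stimulation briefly changes intrinsic excitability.

In both age groups, select cells above 1 Hz, space the shocks 1–1.5 seconds apart, and extend the analysis to 640 ms. Record the same cells again in 100 µM meclofenamic acid and judge excitation and suppression individually. Suppression that disappears both verifies the drug and gives you the better evidence of coupled feedback. If you can't add the drug, rename your category "excited by nerve stimulation" and make no claim about coupling.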